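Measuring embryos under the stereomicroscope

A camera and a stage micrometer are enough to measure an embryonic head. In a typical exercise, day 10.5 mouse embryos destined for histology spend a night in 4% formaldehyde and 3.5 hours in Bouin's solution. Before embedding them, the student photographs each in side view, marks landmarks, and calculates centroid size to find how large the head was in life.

Divide the measured centroid size by 0.735, taking no cube root. Thus 2.2 mm becomes about 3.0 mm. Bouin's can shorten these heads by slightly more than a quarter before any instrument sees them, so the customary 10–20% allowance is inadequate. Formaldehyde–glutaraldehyde mixtures cost only around 2–8%, although shape may still suffer if specimens are later scanned in air. Support for the divisor is slim and experience varies among laboratories. Verify it by photographing the same embryos submerged before and after fixation, then dividing the fixed mean by the fresh mean.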